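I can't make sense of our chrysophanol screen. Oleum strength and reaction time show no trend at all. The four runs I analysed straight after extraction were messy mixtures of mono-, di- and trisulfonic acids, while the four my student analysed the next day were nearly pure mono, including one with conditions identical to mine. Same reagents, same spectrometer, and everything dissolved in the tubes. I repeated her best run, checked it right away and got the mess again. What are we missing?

My best bet is that the overnight wait is finishing your workup. Sulfonation is reversible, and once out of oleum, hydroxyl-rich rings can shed their extra sulfonic groups, probably through residual acid and water. Di- and trisulfonated emodin settle to one monosulfonic acid within hours at room temperature. Chrysophanol has one hydroxyl fewer, so check that it does the same, but that would also explain why oleum strength and reaction time seem irrelevant.

Less likely is that your apparent di- and trisulfonic acids are sulfate esters of a single monosulfonic acid. Both modifications add 80 mass units, and the esters hydrolyse in a wet, acidic extract. The other possibility is that the more polar products settle out or stick to the flask overnight and never reach her tube. Ask exactly how she stored and sampled her extracts, including the solvent and temperature.

To tell these apart, split one fresh extract into three equal portions. Analyse one immediately, store one exactly as she did, and evaporate the third and stir it in acetonitrile/hexane at room temperature for three hours. Take up each entire portion in the same NMR solvent with a known amount of dimethyl sulfone. If the absolute amount of mono grows, you have conversion. If her method only cleans things up when you sample the liquid, look for the missing material in the residue. Rerun your old tubes too, although the mixture may survive in dry DMSO.

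For the type of conversion, run an HSQC on the fresh mixture. Sulfate esters of the mono keep four aromatic CH signals, whereas true di- and trisulfonic acids have three and two. Sharp hydroxyl signals returning near 12 ppm in DMSO would support ester hydrolysis.

If it is conversion, build in that stir before neutralising or purifying. Check at one and three hours and stop once the di and tri signals have gone, watching for chrysophanol, which means you have gone too far. Her overnight stand is your fallback, or an hour with a little dilute aqueous acid at 40 to 50 °C. Repeat a few screen points with that workup, starting with the weakest oleum and shortest time, since those may be all you need.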